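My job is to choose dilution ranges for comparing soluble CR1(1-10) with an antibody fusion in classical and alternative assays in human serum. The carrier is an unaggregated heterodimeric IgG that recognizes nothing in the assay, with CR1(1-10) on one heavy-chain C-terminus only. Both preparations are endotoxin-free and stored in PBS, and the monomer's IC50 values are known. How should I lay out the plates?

Endotoxin could activate complement, but these preparations are free of it. Mounting an inhibitor on an antibody does raise the question of whether linked units will help each other bind adjacent targets. Antibodies with two CR1(1-10) units can beat the monomer 6- to 12-fold in the alternative pathway, probably by bridging C3b, although classical activity is merely additive.

Bridging in that way requires a second CR1 unit on the same molecule. Mine has one, and there are no aggregates to supply another.

I can start from the ordinary assumption of one monomer equivalent per molecule in both pathways. I will give both proteins the same threefold molar dilution series, centered on the monomer's IC50 for that assay, run them on one plate at equal serum dilution, and compare the fitted midpoints.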